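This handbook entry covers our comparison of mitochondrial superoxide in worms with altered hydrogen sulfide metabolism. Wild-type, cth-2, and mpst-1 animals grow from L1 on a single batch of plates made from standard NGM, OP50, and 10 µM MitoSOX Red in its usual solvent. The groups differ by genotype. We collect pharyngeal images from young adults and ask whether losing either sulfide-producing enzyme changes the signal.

Grow these strains directly on the dye plates as usual. Separate staining becomes necessary when an added compound, such as sodium GYY4137, can quench MitoSOX in the agar and leave one group short of working probe. Here sulfide metabolism is changed genetically, and every strain receives the same medium. There is no donor to test for compatibility or to wash away.

1. Prepare the seeded plates with MitoSOX at 10 µM over their full volume, and assign them randomly to strains. This keeps differences in dye supply from following genotype.
2. Reserve some dye-free plates for each strain. Mutants may differ in autofluorescence, so each needs its own background measurement.
3. Add synchronized L1 larvae and keep them at 20°C, shielded from light, until young adulthood. Darkness protects the probe, and matching by stage prevents a growth delay from being read as a redox difference.
4. Move the adults to seeded plates without dye for one hour. Feeding clears gut fluorescence that could otherwise contaminate the measurement.
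5. Mount all strains alike and photograph them with the same exposure, gain, and illumination. Choose settings that leave the brightest animals unsaturated so that intensities remain comparable.
6. Outline the terminal pharyngeal bulb in the raw images and subtract the appropriate unstained background. Using one anatomical region keeps tissue differences out of the comparison.
7. Measure membrane potential in parallel animals. MitoSOX uptake depends on it, so a depolarized mutant may look dim without making less superoxide.
8. Repeat with independently grown populations, and support any difference with another redox readout. Fluorescence from one probe is an indirect measure, and readings near background call for a check that staining worked.

Report each mutant's corrected intensity relative to wild type from the same session.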